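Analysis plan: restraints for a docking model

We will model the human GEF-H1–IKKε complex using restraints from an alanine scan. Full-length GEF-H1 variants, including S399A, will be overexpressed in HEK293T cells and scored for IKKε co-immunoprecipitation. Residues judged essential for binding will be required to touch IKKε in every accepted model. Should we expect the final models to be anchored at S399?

Before assigning restraints, we will compare S399A/S886A with S886A, precipitated alongside wild type and S399A. We will blot for bait, IKKε and phospho-S886, normalizing to precipitated bait.

We expect S399A to lose detectable binding and the double to bind, since the loss arises at least partly from increased inhibitory S886 phosphorylation. The scan alone would therefore force an unproven contact into every model. Other nonbinding mutants will get the same check. Any residue whose mutant is even partly rescued may still contribute, but will not be used as a mandatory anchor.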